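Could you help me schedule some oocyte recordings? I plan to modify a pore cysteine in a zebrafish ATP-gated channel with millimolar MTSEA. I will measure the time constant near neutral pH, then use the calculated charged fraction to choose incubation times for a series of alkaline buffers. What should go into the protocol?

Your calculation may overestimate the slowing severalfold. At a pore cysteine in closed TRPV1, cutting charged MTSEA at least tenfold by raising pH costs only half the rate. Begin by measuring your time constant, τ, at 2 and 0.1 mM, keeping pH at 7.4. A twentyfold difference supports scaling within those conditions. For a much smaller difference, try τ = a + b/C, with C the active concentration and both constants free, and test it at a third concentration. If it fails, dilute into the proportional range. Confirm one alkaline time course before fixing the schedule.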